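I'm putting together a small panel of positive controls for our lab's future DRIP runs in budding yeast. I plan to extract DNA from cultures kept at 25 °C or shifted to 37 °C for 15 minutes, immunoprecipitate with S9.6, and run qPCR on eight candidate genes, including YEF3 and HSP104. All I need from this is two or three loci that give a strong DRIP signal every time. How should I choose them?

A hasty ranking by percent input alone could favour a locus with high antibody background, so give every sample an RNase H-digested partner. With that control, ordinary DRIP is the right assay for your job.

DRIP can mislead when the question is whether heat shock induces R-loops at HSP104. It shows no rise there, although hybrids probably form, and that question calls for crosslinked immunoprecipitation of tagged RNase H1. You only want loci that perform well in DRIP itself. Any hybrid it overlooks would be useless as a positive control, so a second method could not change your choice.

1. Prepare DNA from several independent cultures at each temperature.
2. Split each preparation, digest one half with RNase H, and mock-treat the other.
3. Immunoprecipitate both with S9.6 and calculate percent input for all eight candidates.
4. Rank the loci by signal strength, consistency and loss of signal on digestion.

Expect YEF3 to be a good candidate. Take the best two or three as your panel, and carry on with DRIP as planned.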